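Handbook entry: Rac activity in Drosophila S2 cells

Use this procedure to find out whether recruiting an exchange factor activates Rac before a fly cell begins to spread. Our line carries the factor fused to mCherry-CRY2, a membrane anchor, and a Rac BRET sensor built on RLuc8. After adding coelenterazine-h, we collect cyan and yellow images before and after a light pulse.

Stimulate with one 100 ms pulse of narrowband 490 nm light.

1. Block wavelengths near 440 nm, because they can suppress cyan luminescence for up to about two minutes, raising yellow/cyan as though Rac had activated.
2. Start near 55 µW/cm² and keep the lowest dose that reliably sends mCherry to the membrane, since CRY2 still responds off its absorption peak.
3. Pulse cells containing sensor and substrate but no CRY2, and confirm a flat ratio. These settings come from HeLa cells, so they need checking in S2 cells.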